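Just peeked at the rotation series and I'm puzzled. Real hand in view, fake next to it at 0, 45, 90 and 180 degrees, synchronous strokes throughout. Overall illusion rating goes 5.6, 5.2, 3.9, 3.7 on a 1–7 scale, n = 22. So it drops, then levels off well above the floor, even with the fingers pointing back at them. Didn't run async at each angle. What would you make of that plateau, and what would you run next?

I'd read the drop as a real orientation effect, but I wouldn't yet call the plateau residual illusion. A hand at 180 degrees usually abolishes ownership, and 3.7 is about the scale's midpoint. My best guess is that the illusion is largely gone by 90 degrees, and what remains is a baseline from seeing and feeling matching strokes, plus expectation. Without async, you can't tell where the effective floor is.

Your existing data can narrow it down:

- Split the overall rating by item, if it's a composite. Touch items may stay up while ownership collapses, particularly as people can see both hands being brushed.
- Plot individuals. A mean of 3.7 could be everyone feeling unsure, or a mix of 1s and 6s, which would suggest a subgroup worth retesting.
- Check order and any control statements. Higher ratings at 180 after experiencing 0 suggest carryover, while agreement with control statements suggests a general tendency to say yes.

Next I'd run sync and async at 0, 90 and 180 degrees, plus synchronous stroking of a wooden block as a no-hand baseline. Use about 30 new participants, counterbalanced order, 60 to 90 seconds per trial and a delay of at least 500 ms for async, with hand movement between trials. Keep the stroked fingers the same distance apart at every angle, since rotating about the wrist changes distance too, and keep stroke direction matched relative to each hand. Make the sync minus async difference in ownership your main outcome.

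If that difference vanishes at 90 and 180, the plateau is baseline responding. If it persists but the block scores just as high, people are probably rating synchrony itself. If the rotated hand beats both async and the block, you may have real residual ownership, which I'd follow up with skin conductance responses to threatening the fake hand. If you're short of time, sync and async at just 0 and 180 will answer the main question.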